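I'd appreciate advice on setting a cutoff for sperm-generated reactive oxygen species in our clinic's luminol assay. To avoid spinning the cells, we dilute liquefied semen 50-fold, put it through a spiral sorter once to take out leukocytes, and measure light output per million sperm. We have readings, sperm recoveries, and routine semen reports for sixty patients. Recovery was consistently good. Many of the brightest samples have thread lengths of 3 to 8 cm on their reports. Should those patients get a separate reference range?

Don't set either range yet, because those bright samples may still contain most of their leukocytes. Activated leukocytes produce far more reactive oxygen species than sperm and can dominate a luminol reading.

Even after your dilution, viscous semen can redirect particles of leukocyte size into the sperm channel. The sperm themselves stay on course, which is why good recovery cannot vouch for purity. Residual gel crowding the inner wall is the tentative explanation. It generally takes one or two trips through the sorter to condition such fluid, and only subsequent trips remove large particles well.

Here is how I would rebuild the dataset.

1. Sort the records by thread length into low (up to 2 cm), intermediate (2-4 cm), and high (over 4 cm). Flag the last two groups as potentially contaminated and request fresh specimens.
2. Dilute 50-fold as before. Add fluorescent 10-µm beads for leukocytes and 6-µm beads for sperm to validation portions only.
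3. Leave the pump at its optimum for washed cells. Collect the outer stream, discard the inner, and reload, aiming initially for four passes. Since 50 mL shrinks to around 3 mL, make sure your dead volume is smaller than that.
4. Tally sperm and large beads at every round. Multiply the individual bead retention fractions to obtain total carryover. Extrapolating from round one would badly understate the eventual cleanup.
5. Verify under the microscope that the large beads have moved back inward, and stop once purity is adequate. Persistent displacement calls for greater dilution or a prewash.
6. Stain the product for CD45. This approach has thin, bead-based support from a single design, so you need direct evidence that your leukocytes leave.
7. Repeat luminol measurements at matched sperm concentrations and with consistent handling. Record viability too, as the sorter retains dead sperm.

Derive your cutoff from verified fractions. Consider a separate range only if the difference survives leukocyte removal.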